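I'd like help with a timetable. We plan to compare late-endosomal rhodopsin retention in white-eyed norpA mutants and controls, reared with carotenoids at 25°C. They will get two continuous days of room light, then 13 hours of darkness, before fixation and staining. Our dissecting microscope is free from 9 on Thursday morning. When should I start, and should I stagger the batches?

Best answer: A timetable built around a mild stimulus works only if that stimulus gives the cells enough to handle. Otherwise a trafficking fault can go unseen. That is the risk with Arl8 changes in mild crumbs mutants, which call for 12-hour days at 2,100–2,500 lux and dark nights.

Such a false negative requires the light to fall short for the particular mutant and readout, and yours doesn't. Room light on your schedule is sufficient to reveal rhodopsin retention in white-eyed norpA flies.

Go ahead with your usual lamps. Start the light at 20:00 on Monday, move the flies into darkness at 20:00 on Wednesday, and dissect at 09:00 on Thursday. If each batch takes half an hour, offset both transfers by that much for successive batches, and include both genotypes in each.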